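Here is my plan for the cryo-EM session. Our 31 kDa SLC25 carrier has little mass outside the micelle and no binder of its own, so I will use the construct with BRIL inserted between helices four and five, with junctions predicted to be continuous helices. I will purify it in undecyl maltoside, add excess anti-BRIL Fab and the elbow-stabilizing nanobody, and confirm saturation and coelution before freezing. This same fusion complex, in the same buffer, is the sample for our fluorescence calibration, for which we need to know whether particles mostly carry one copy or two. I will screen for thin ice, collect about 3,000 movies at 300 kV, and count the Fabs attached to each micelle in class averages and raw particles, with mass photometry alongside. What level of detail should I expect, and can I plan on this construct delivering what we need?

A 31 kDa carrier inside a micelle gives alignment software very little to work with, so your images will be dominated by the added parts. BRIL, the Fab and the nanobody together contribute roughly 75 kDa outside the detergent, in a distinctive elongated shape. That should be visible in thin ice at 300 kV, and 3,000 movies should supply ample particles for class averages at a reasonable particle density.

The junctions are less certain. Predicted continuous helices can still bend, and even modest hinging would blur the carrier when particles align on the Fab. That could easily deny you side chains or even resolved transmembrane helices. Counting, though, only requires seeing whether one large projection or two emerge from a micelle. A mobile second Fab might fade in an average, and two might overlap in some views, but you are also inspecting raw particles and measuring mass independently.

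Could two copies masquerade as one because a BRIL lacks its Fab? Excess Fab with confirmed saturation and coelution makes that a small concern. Empty micelles add background in mass photometry, and bound detergent complicates absolute masses, but a second complete copy adds over 100 kDa of protein, which is a large step to detect. Agreement with the images would also argue against freezing having selected one population.

The insertion or the detergent might change how the carrier associates, which would matter if you were claiming its native state in mitochondria. Your calibration uses this same fusion complex in this same buffer, however, so whatever copy number it adopts is the one you need to know.

Expect low-resolution views showing a micelle with recognisable Fab lobes, and treat any helical detail in the carrier as a bonus. I am fairly confident that this will settle whether most particles carry one copy or two, though less confident about the exact size of a minority population. You can plan on this construct, and I would go ahead with the session without redesigning it.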